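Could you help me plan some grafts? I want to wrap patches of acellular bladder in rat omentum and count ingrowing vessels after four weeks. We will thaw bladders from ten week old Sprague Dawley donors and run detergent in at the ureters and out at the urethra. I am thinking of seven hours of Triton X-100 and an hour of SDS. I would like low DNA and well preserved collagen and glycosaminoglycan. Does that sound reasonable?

The change that matters most is to give the detergent a way out by cutting off the apex. With only the urethra as an outlet, the bladder fills. You might expect the stretch to help detergent penetrate, but per wet weight you would be left with twice to three times the DNA, only half to two thirds of the collagen, and a quarter to half of the glycosaminoglycan of an open bladder.

Possibly pressure harms the collagen while pooled fluid lets nuclear debris settle back. Or perhaps the cut edge admits detergent directly into the wall. Cutting works in either case, whereas just improving drainage from an uncut organ might not.

Here is the plan I would follow.

First, cannulate both ureters of the thawed bladder, trim away the apex and set the pump to 3 ml/min.

Second, run 1% Triton X-100 for six hours, deionized water for one hour and 1% SDS for two hours. Finish with a thorough wash. Moving that hour from Triton to SDS cuts residual DNA by about half and removes DAPI-visible nuclear material at no apparent cost to the matrix. Don't make that swap in a filled bladder, where nuclear material persists and half the glycosaminoglycan goes.

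Third, before using all your donors, try this schedule on a few cut and uncut organs. Look at DAPI sections and wall thickness, remembering that a thin wall could mean stretching or lost material. Assay DNA and collagen against dry weight so that hydration does not color the result.

Fourth, decide whether you need to meet the customary 50 ng DNA/mg dry weight. Open bladders still hold around 40 ng/mg wet weight, which likely puts them over. Nuclease is worth trying in that case, though I can't promise it helps here.

Should the two arrangements come out equal, use whichever you prefer. If the open ones lead, as I expect, make all your omental patches that way.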